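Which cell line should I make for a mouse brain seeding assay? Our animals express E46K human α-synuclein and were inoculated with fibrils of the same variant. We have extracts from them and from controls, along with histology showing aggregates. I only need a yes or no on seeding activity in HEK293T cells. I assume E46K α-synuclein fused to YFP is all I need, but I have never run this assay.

A reporter can share a brain seed's sequence and still fail to detect it, perhaps because slow-growing aggregates get thinned out each time the cells divide. Your "no" could therefore be false. Make full-length E46K,A53T α-synuclein–YFP, in which E46K is meant to provide the fit and A53T the speed. This advice rests on little evidence, so try it next to plain E46K using a brain that was positive by histology. Read aggregate fluorescence per cell around day four, and compare each construct with its own response to control brain.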